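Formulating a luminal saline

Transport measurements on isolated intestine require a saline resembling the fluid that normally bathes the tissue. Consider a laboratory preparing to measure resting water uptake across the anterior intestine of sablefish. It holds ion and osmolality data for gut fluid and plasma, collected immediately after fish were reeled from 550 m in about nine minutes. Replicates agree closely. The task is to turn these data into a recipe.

The donor fish had just been dragged through the water at about a metre per second. Such an ascent probably pushes seawater into the intestine, although sablefish lack a swim bladder. A saline copied from these samples would probably contain too much NaCl and too little Mg²⁺, and its excess osmolality would distort the water flux being measured. Close replicates offer no protection, since every fish was caught alike.

Base the recipe on recovered animals instead. Place new captures in aerated seawater at bottom temperature, and sample at intervals from about nine days to seven weeks. No minimum is established, so confirm that concentrations have stabilised. Withhold food and handling for at least four days before taking blood, euthanising, and draining each segment separately. Remove solids, verify that fluid and plasma osmolalities nearly agree, and match the saline to the recovered anterior means.

Retain the original data as a post-capture comparison. Using Na⁺, (deck − recovered)/(seawater − recovered) approximates their seawater fraction. Describe the finished saline as representing rested fish at surface pressure, because composition at depth could still differ.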